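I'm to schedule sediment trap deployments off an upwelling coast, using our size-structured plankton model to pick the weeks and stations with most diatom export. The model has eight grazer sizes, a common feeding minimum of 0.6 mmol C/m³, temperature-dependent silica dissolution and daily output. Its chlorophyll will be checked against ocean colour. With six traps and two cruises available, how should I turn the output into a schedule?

The schedule will depend on one group's success, so I need to know whether anything settles the contest in advance. A single minimum for all consumers might. Once predators withdraw at the same point for everyone, the most frugal competitor can persist in numbers that squeeze out the others.

That would be the cyanobacteria, probably left undergrazed by my smallest zooplankton. They contribute no silica and barely sink alone. I could underestimate coastal diatom export and plan cruises around a weak, misleading signal, even with good ocean colour agreement.

The dates must wait until I've tested the grazing. A common minimum can make diatoms scarcest, while one scaled to grazer size can let them dominate the coast. I'll set it to 0.012·V^0.27 mmol C/m³, with V in µm³, and allow feeding only on preference-weighted prey above it. I'll also run a coefficient of 0.025 and the unchanged model. Better export timing isn't guaranteed, so I'll check all three against local diatom biomass and seasonal succession, and place the traps using the version that reproduces those best.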